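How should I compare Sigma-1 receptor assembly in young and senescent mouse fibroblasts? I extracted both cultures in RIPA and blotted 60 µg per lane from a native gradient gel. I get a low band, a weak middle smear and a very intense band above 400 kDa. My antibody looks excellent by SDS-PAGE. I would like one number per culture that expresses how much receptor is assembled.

Leave the intense top band out of your calculation unless a knockout control shows that it is receptor. At that load of RIPA lysate, it is probably non-specific. Your SDS-PAGE result only shows how the antibody behaves with denatured proteins, and a native gel offers it different epitopes and complexes. Including background would make both cultures look highly assembled and could hide a difference between them.

Here is how I would proceed.

1. Run Sigma-1 receptor knockout fibroblasts beside wild-type cells on the same native gel, with matching extraction and loading. Keep only regions that disappear in the knockout. This is the control that matters most.
2. Load about 25 µg as well as 60 µg. The lighter load should reduce the top background, while the heavier one helps reveal weak oligomers. Use the heavier load only if the regions remain separate. Real bands also fade, so dilution cannot replace the knockout.
3. Give intact cells 2 µM BD-1047 for three hours before lysis, alongside a vehicle control. This antagonist should strengthen the middle region at the expense of the low band.
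4. If the controls agree, label the top as non-specific, the middle as oligomers and the bottom as protomers, which may include dimers. Until then, mark those labels as provisional.
5. From an unsaturated image, measure the middle (O) and bottom (P). Your number is O/(O+P), and the protomer fraction is P/(O+P). Work within each lane. Avoid normalising to a separate denaturing blot, since the antibody appears to react differently in the two formats.

Support for this pattern comes from just one cell line, antibody and buffer system, so your fibroblasts could differ. Repeat the knockout check if you move to a milder detergent, where large assemblies can be real. Report your result as the oligomer fraction surviving extraction, because it gives neither subunit counts nor proportions in living cells.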